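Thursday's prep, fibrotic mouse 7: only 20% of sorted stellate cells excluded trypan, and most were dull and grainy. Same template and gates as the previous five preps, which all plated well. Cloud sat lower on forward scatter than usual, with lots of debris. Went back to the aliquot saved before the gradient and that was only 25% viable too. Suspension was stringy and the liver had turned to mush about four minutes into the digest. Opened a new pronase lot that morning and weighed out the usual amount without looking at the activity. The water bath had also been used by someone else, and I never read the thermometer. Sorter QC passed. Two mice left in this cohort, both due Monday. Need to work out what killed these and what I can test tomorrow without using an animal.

My best bet is overdigestion by a more active pronase lot. Mush at four minutes and 25% viability before the gradient put the damage in the digest, and the strings were DNA from lysed cells. A hot bath is second, and could have added to it. The sorter and gates can stay as they are.

Tomorrow I'll compare the lot certificates, checking that the unit definitions match, and work out how many units I actually gave. Then I'll run twofold dilutions of both lots on azocasein at 37°C, with a blank, and compare them in the linear range. If the old lot is gone, I'll use its certificate. I'll also ask what the bath was set to, and run buffer through the rig to measure it at the cannula, aiming for 37°C. If both check out, I'll remake the buffers at pH 7.4 and recheck the collagenase weighing.

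On Monday I'll use the old lot if there's enough, or match the new one by activity. Without a clear result, I'll start at half the usual pronase and stop when the liver softens, with DNase I in the final digest and washes. I'll do one mouse first and check trypan before the gradient, bearing in mind that pronase normally kills hepatocytes, so the small cells are the ones to count. Mouse two waits until those look healthy.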